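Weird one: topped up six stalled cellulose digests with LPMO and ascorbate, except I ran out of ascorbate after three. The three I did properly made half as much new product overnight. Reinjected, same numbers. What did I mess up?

Probably nothing. My bet is that the digests stalled because the enzyme died while there was still ascorbate left. Damaged LPMO releases copper, which reacts with ascorbate and oxygen to make hydrogen peroxide. A little peroxide drives the reaction, but too much destroys the enzyme, so your full top-up probably killed the fresh LPMO sooner.

The other candidate is a pH drop, if you added unneutralised ascorbic acid to a weak buffer. Check all six now, and if those three are more acidic, neutralise your next stock. Since you treated them in order, also consider whether the last three got more enzyme from a poorly mixed, thawed tube.

To settle it, pool and split some stalled digest, keeping the solids suspended. Give duplicates enzyme alone, fresh ascorbate alone, both or neither, and sample at zero, one and four hours and overnight. If ascorbate alone does nothing, while both together give a quick burst and then finish below enzyme alone, that points to inactivation.

For now, top up with enzyme only, adding 0.1 to 0.2 mM ascorbate if that stops working. If digests still stall early, desalt the enzyme to remove free copper, or try 1 mM gallic acid as the reductant, since it is much less sensitive to stray copper.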